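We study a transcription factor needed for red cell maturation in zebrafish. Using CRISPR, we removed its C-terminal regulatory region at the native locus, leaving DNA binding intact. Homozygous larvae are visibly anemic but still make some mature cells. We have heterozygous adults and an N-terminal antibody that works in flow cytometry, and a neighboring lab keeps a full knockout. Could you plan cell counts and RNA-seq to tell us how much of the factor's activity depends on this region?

Ask for the knockout fish now, because you need larvae carrying your deletion over a null allele (Δ/−). If the missing region helps repress its own gene, homozygotes may make two to three times the normal amount of protein. Extra weakened protein can do part of the job, so even visible anemia may understate the region's importance.

1. Cross Δ/+ with +/− fish. Expect a quarter each of Δ/−, +/−, Δ/+ and +/+. In parallel, incross each carrier line to obtain Δ/Δ and null larvae.

2. Before sequencing, stain stage-matched erythroid precursors with your N-terminal antibody. From geometric mean fluorescence, calculate R = (mutant − null)/(wild type − null) for Δ/Δ and Δ/−. Measure the factor's mRNA too, since a parallel rise suggests feedback.

3. Use the mutant with R nearest one for your main comparison against wild type. Expect that to be Δ/− if homozygotes reach about twofold or more. If the excess is slight, one copy may undershoot, so also compare Δ/− with +/−. If protein is unchanged, homozygotes suffice.

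4. Count red cells in both mutants. Less protein and worse anemia in Δ/−, with nearly normal +/− siblings, supports compensation in homozygotes. If Δ/− still overexpresses, even its defect may be an underestimate.

5. Check developmental stage before quoting a fraction of the knockout effect. Sort with markers the factor does not regulate and compare global expression profiles. Null cells may arrest earlier, which inflates the denominator. List genes altered only in nulls separately, as they could reflect either stage or activity that the shortened protein retains.

The evidence for this compensation comes from one mouse factor, and the feedback mechanism is inferred. Your staining and counts will show whether it applies in your fish.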